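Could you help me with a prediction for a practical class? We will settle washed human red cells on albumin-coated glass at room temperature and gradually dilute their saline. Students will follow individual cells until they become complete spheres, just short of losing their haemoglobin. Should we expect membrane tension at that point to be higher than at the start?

You are reading tautness from swelling, which can mislead while a surface still has slack to give. Mildly swollen neutrophil-like cells, for example, can show no detectable tension increase, probably because their folds open. Findings on that are mixed, so check by pulling tethers if you ever use leukocytes.

That escape needs spare area, however, and your endpoint is where it runs out. A red cell first accommodates water by rounding from a disc into a sphere at nearly constant area. It has no stock of folds, and a sphere already encloses the most volume that its area allows. Further water must stretch the membrane, which tolerates only a few percent before rupturing.

Run the class as planned, and tell the students to expect tension to climb steeply once the cells are fully spherical.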